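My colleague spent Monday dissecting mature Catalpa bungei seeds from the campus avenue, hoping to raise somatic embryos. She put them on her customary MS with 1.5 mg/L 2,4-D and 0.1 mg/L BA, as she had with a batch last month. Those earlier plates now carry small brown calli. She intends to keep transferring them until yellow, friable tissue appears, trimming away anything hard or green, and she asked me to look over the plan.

That brown callus will probably die, as it tends to when these embryos receive 2,4-D with little cytokinin. She should restart on MS with 1.5 mg/L BA and 0.2 mg/L NAA, expecting green, compact callus on roughly half the explants. The tissue she meant to trim away is the tissue to keep. Some becomes embryogenic later, after subculture on DKW and then MS again, both containing BA, zeatin and a little NAA. Evidence across genotypes is lacking, so she should confirm embryo formation before scaling up.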